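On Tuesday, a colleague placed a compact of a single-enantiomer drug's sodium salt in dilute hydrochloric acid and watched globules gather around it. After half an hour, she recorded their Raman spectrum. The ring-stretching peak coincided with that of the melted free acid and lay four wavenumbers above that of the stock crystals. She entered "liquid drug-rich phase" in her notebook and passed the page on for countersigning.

The entry should not be signed yet. That peak counts against the stock crystals, but an unmeasured polymorph could sit exactly where the melt does, even inside perfectly round globules. She should rerun the experiment, imaging the compact's surface, the globules and any deposit by second harmonic generation, wet and every few minutes, with the polarization rotated. Frequency-doubled light from the bulk of regions that Raman identifies as free acid, rather than leftover salt, reveals crystals. A noncrystalline assignment requires both no detectable order and agreement with the melt's entire spectrum.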